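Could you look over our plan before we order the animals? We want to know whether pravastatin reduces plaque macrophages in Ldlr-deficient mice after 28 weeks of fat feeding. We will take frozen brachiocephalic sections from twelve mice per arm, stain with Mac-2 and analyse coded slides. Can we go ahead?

I'd pause over using one narrow probe to survey a mixed population. Whatever lacks its binding site goes unreported, while the rest gives a reassuring signal. In the cattle bacterium Mycoplasma bovirhinis, primers for a drug's target gene give clean reads while missing a second version, which often carries the mutation linked to poor susceptibility.

Your overlooked version would be macrophages without galectin-3, the Mac-2 antigen. In Apoe-deficient mice, their share grows as plaques advance and shrinks with pravastatin. I suspect the same in your strain, which would undercount controls most and hide a benefit.

Mac-2 labels only a subset, so measure the total with CD68. Co-stain three to five sections per mouse, count whole plaques, and separately report double-positive cells over all CD68-positive cells. Comparing that fraction between arms will test my suspicion.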